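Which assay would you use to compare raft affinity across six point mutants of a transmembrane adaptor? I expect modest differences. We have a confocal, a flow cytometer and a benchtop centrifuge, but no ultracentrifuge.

I'd image partitioning in giant plasma membrane vesicles, which gives a quantitative value per vesicle using your confocal.

1. Express GFP-tagged constructs, with wild-type LAT and transferrin receptor as raft and non-raft controls.
2. Label cells with FAST DiI to mark the disordered phase.
3. Induce vesicles for an hour at 37 °C with 2 mM N-ethylmaleimide in calcium-containing buffer. The usual formaldehyde/DTT mix gives easier phase separation but can strip palmitate.
4. Cool to about 5 °C, or until phases separate, keeping the temperature identical across mutants.
5. Measure ordered-to-disordered intensity ratios, blinded, in 20 to 30 vesicles per construct across three preparations.

If you can't cool the stage, use flow cytometry to measure fluorescence retained after Triton extraction. Even weakly associated mutants may resist at 4 °C, while 37 °C releases even wild type, so add a fixed intermediate temperature where wild type just begins to dissolve. Pilot around 20 °C, as your adaptor may differ.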